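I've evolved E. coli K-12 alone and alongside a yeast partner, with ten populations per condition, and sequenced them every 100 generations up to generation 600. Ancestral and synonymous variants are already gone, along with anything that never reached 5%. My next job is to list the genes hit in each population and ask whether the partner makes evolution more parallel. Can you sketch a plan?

Before listing genes, count how many samples from its own population contain each mutation. Then make two lists per population, one using everything and one using mutations found on two or more dates, fixed or not.

This matters because overlap is scored as J = shared genes / genes in either list. One-date mutations peculiar to a population pull J down, so an excess in one condition can masquerade as weaker parallelism. Your 5% rule admits anything that crosses it briefly, and a chance-overlap correction leaves the inflated denominator in place.

With each version, compute the gap between conditions in mean within-condition J, and test it by reassigning whole populations to conditions. Check whether the number of genes removed follows condition, coverage or batch. Also try adding back abundant mutations first seen at generation 600, which had no opportunity to recur.

Report both gaps, resting claims about lasting change on the filtered one. If the gap collapses and the less parallel condition shed more genes, one-date calls are its likely source. A surviving gap needs some further explanation.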